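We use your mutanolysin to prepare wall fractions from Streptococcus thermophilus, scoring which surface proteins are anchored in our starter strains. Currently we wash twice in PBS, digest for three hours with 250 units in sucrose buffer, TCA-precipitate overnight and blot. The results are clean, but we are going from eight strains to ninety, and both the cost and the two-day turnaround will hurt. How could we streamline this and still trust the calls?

I'd scale down into 96-well plates and drop the TCA step. A small, concentrated digest can go straight onto the gel, saving both enzyme and the overnight wait.

As a starting point, pellet 1 to 2 OD600 units of cells at a matched growth phase, wash once and resuspend in 50 µl of your sucrose buffer with protease inhibitors. Try 10, 25 and 50 units of mutanolysin for 30 and 60 minutes at 37°C. If release is weak, add lysozyme at 1 mg/ml as a cheap supplement. Pellet the protoplasts gently and take only the top 30 µl into sample buffer.

Validate this on your original eight strains, choosing the cheapest condition that reproduces every call, including the weakest positive. If your antibodies give no background on negative strains, dot blots will save most of the gel work. Otherwise, use 26-well gels, about four per antibody.

Put a known positive and negative on every plate, and probe for a cytoplasmic marker to catch lysis. Check positives against a no-enzyme incubation to show that release depends on wall digestion. Strains vary in susceptibility, so confirm digestion before trusting a negative: an aliquot diluted in dilute SDS should clear. Keep your full protocol for the faint, lysed or poorly digested few.

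With either protocol, score positives as "wall-associated", because digestion also frees noncovalently bound proteins, which can resist even mild SDS and LiCl washes. If you need to claim sortase anchoring, check that each protein shifts into the medium or those washes in a sortase-null or sorting-motif mutant of one representative strain.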